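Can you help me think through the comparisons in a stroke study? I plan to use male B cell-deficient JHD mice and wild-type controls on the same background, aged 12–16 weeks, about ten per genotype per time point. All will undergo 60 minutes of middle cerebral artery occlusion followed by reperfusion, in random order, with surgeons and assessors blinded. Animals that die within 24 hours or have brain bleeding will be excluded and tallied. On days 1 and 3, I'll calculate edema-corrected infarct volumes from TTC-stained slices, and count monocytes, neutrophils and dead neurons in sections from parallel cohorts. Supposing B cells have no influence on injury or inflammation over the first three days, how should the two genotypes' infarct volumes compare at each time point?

I begin with what this stroke model takes for granted. Filament occlusion was developed in ordinary rats and adapted to mice, and it relies on comparable vessel size, collateral supply and reperfusion to turn 60 minutes into a comparable insult. Those properties differ considerably between strains, so could JHD mice receive a different insult? Their deletion removes the immunoglobulin heavy-chain joining segments, which blocks B cell development but has no obvious route to altering cerebral arteries. To distort the comparison, I would need a consistent genotype difference in blood flow. With background, sex and age matched, and surgery randomised and blinded, I expect surgical variation to add scatter instead. Laser Doppler readings would be a simple confirmation.

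TTC has its own assumption, which is that living tissue reduces the dye through mitochondrial dehydrogenases and dead tissue does not. I see no reason for that chemistry to differ in JHD brain. Infiltrating cells can blur the border by day 3, and swelling changes apparent volume, but if B cells do not influence inflammation or injury, both effects should be shared, and the edema correction handles most of the swelling.

I also consider whether exclusions could hide a difference by removing the worst strokes. That would require appreciably unequal losses, which I would not expect under this supposition over so short a period. The tally will show it, provided deaths between days 1 and 3 are recorded too.

I therefore expect about the same infarct volume in both genotypes on day 1 and again on day 3, with a ratio near one. Infarcts may enlarge between those days, but should do so equally, and monocyte, neutrophil and dead-neuron counts should also match. I would report each day's difference with its confidence interval, since ten mice per group can exclude a large effect but not a small one.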